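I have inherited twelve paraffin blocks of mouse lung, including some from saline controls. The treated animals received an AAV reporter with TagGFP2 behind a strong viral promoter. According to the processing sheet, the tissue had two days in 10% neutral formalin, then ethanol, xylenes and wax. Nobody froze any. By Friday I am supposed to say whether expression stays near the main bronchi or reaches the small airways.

My reflex is to start a two-day antibody run, but do I need one? These cells should be loaded with TagGFP2, and even a modest surviving fraction could show me the distribution. Boiling the slides for retrieval might erase it. Looking first costs about an hour.

I'll cut at 5 μm and reserve the neighboring sections. One treated slide and one saline slide go on the 60°C plate until the wax just melts, then into xylene twice for 3 minutes. Next come 95% ethanol, 75% ethanol and water, 3 minutes apiece, and a coverslip with DAPI Vectashield.

I'll find the bronchi by their nuclei and promptly switch to FITC on the widefield, keeping the brightest cells just under saturation and the control exposure identical. I want cell-shaped signal well above saline airways. Anything that also glows red is suspect.

Other labs have had uneven luck, even with bright reporters, so I'll stain a neighbor from a known expressing block to test our processing. If the small airways look dark or faint, they get antibodies before I call them negative.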